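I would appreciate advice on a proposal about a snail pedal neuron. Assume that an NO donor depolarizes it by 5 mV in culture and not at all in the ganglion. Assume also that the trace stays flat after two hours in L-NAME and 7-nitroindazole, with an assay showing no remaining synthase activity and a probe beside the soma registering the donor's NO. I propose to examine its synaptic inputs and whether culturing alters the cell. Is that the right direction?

Yes, it is. I would hold you back if the ganglion were still making NO. In Helisoma B19, ongoing synthase activity hides the depolarization to 100 µM NOC7, and inhibiting the enzyme uncovers it. In your scenario, however, the enzyme is demonstrably off, NO reaches the cell, and the response is still absent. Further inhibitor treatment has nothing left to remove.

Start with the inputs. Record synaptic potentials before and during donor application, and look for inhibition that grows when NO arrives. Where you can identify a presynaptic partner, hyperpolarize or ablate it and repeat the application. Avoid resting the argument on cadmium or reduced calcium, which would also affect calcium entry in the pedal neuron itself.

Next, apply your dose to freshly isolated cells and to cells kept for increasing periods in culture. A response that emerges only with time would suggest that culturing creates the sensitivity.

Either explanation could prove correct, and these experiments address both. Write the proposal around them as you intended.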